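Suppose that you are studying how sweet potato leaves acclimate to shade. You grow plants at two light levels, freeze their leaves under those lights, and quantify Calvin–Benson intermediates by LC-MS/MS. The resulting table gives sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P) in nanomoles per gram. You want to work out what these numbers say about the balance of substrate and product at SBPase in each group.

Start with what a peak counts. The measured amount is T = A + U, where A is cycling metabolite and U is any inactive pool or compound with matching retention, mass and fragmentation. Standards calibrate T but cannot divide it. For SBP, U can roughly equal A in cassava and exceed it severalfold in maize. For sweet potato, you must find out.

Only A receives newly fixed carbon, which gives you a way to separate the terms. Supply humidified ¹³CO₂ at ambient concentration under each group's growth light and temperature. Freeze-clamp without shading over ten seconds to sixty minutes, with unlabelled controls. Measure all isotopologues of the intermediates and correct for natural abundance.

Let mᵢ be the fraction of molecules with i labelled carbons out of n, and let f = A/T. Assume that A turns over completely while U gains no label. At the plateau, almost every active molecule then contains some ¹³C, so m₀ ≈ U/T and

f ≈ 1 − m₀.

Mean enrichment, E = Σ(i × mᵢ)/n, provides a cross-check. Active molecules should reach the enrichment of well-labelled intermediates, E_ref, so E ≈ f × E_ref and

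f ≈ E/E_ref.

Disagreement between these estimates casts doubt on the assumptions, which are reasonable but unproven. Since A = T × f, the ratio you want is

(SBP × f_SBP)/(S7P × f_S7P).

The raw ratio is therefore inflated by f_S7P/f_SBP. If SBP labels like its neighbours, this factor is near one and totals suffice. If SBP plateaus far below S7P, it is large. If nothing labels well, troubleshoot gas delivery and photosynthesis first.

Nothing guarantees equal factors in sun and shade, so measure both. Dividing by protein or chlorophyll cannot help, because the divisor cancels.

Report raw and corrected ratios, and confirm that profile conclusions persist with SBP excluded. Claiming flux control would additionally require the response of assimilation to changed SBPase activity.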